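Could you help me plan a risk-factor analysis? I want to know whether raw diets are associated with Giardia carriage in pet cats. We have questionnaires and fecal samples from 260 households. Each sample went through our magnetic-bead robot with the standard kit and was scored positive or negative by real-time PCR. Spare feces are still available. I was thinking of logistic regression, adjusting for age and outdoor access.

These scores come from extracts that carry fecal PCR inhibitors, potentially in nearly every sample, so your regression may count carriers as uninfected. Re-extract first. In a fume hood, shake 100 mg of feces with 1 mL of 2:1 chloroform:methanol in a resistant tube. Centrifuge, discard both liquids, dry all solids at 40°C, and run the kit on them. Expect amplification roughly three to four cycles earlier. Evidence is limited, so pilot paired aliquots, including known positives. Spike reactions with control DNA, and dilute or repurify extracts that still delay it before modeling.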